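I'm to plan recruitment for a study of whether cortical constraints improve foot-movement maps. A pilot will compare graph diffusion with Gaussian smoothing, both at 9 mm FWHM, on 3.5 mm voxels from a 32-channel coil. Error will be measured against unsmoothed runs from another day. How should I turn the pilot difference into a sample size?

Circularity is the obvious worry, but the reference comes from a separate session. What bothers me more is crediting a difference to one property when the arms differ in two. Anything else that feeds a score gets counted as the thing being tested. In learning tasks, choosing the poorer option is scored as exploration, so after rewards swap, people who merely cling to their old favourite look adventurous.

My equivalent of habit is light smoothing, which this reference probably favours. I could overestimate the anatomical effect and recruit too few people.

At equal FWHM, a cut graph averages fewer voxels than a Gaussian, particularly with voxels this coarse. I'll pass unit-variance white noise through both on each pilot grid, and narrow the Gaussian until median grey matter 1/variance matches. I'll include no smoothing, to see whether either helps at all, and base recruitment on the paired difference from the noise-matched Gaussian.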